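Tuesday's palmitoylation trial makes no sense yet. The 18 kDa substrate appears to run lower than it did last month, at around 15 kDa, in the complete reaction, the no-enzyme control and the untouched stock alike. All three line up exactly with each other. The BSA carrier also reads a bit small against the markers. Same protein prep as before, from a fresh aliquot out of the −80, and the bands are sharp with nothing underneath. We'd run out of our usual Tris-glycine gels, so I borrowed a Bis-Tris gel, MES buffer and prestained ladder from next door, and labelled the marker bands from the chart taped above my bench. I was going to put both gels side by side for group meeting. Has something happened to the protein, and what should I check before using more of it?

Your protein is almost certainly fine. The likeliest explanation is the change of gel system, together with reading the borrowed ladder from your own chart. Prestained markers have different apparent sizes in Bis-Tris/MES and Tris-glycine, and next door's ladder may be a different product altogether. Proteins themselves can also migrate a little differently between systems.

The untouched stock matches both reactions, so the incubation didn't cause the shift. BSA reading small too points to calibration, and sharp bands with nothing underneath argue against degradation.

- Get the exact ladder name from next door and relabel the image using the manufacturer's values for Bis-Tris with MES. Check that BSA now reads near 66 kDa and the substrate closer to 18.
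- If a discrepancy remains, run the stock on your usual Tris-glycine gel with your usual ladder, alongside any of last month's sample. An unstained ladder gives more reliable sizes.
- Only if it still runs small under the original conditions would I check its intact mass.

You can keep using the prep meanwhile. For group meeting, label each gel with its own buffer system and correct marker values, and compare lanes within each gel.

The matching reaction and control lanes don't mean that palmitoylation failed. One palmitate adds only 238 Da and often gives no visible shift. To read the trial, use intact mass, alkyne-palmitoyl-CoA with click detection, or an acyl-PEG exchange assay. If it is S-palmitoylation, avoid boiling with DTT or mercaptoethanol while the acyl group needs to stay attached, because the thioester can be cleaved.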